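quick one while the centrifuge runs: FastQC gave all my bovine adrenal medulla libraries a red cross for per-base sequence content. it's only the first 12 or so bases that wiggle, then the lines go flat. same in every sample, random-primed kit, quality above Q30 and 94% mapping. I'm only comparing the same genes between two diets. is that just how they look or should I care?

That's just how they look. Random priming isn't perfectly random, so the first 12 or so bases have a skewed composition, and FastQC flags it in nearly all libraries made this way. The bias is shared across your samples, so it essentially cancels when you compare the same gene between diets. There's no need to trim those bases, as they're real sequence. Go ahead with your analysis.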